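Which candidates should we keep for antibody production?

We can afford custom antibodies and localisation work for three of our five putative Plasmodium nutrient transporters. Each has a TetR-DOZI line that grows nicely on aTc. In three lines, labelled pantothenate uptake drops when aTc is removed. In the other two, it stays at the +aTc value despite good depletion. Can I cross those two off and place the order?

First assay those two beside the unmodified parent, stage-matched, with and without aTc. Tagging, selection or incomplete rescue can reduce transport even in a thriving +aTc culture, and normalising to that culture erases the loss. You could be discarding your strongest candidates.

Divide each arm's initial uptake per cell by the parent's under the same treatment. If both arms are low, keep the candidate and investigate why the line is impaired. If both are normal, lower its priority, although leftover protein might suffice, which a knockout would test.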